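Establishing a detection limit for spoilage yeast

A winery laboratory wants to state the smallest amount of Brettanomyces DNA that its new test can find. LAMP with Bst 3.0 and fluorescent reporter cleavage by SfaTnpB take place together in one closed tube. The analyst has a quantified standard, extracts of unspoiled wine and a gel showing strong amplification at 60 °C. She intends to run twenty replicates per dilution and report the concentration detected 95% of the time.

Settle the temperature first, or the limit may describe a barely working nuclease. Because cleavage multiplies the signal, product too scarce to see on a gel is enough. The optimum can therefore fall below both LAMP's customary range and the heat SfaTnpB tolerates alone.

Compare reporter signal over blanks in complete reactions at two-degree intervals across 42–54 °C. Reduce primers and polymerase if they inhibit cleavage, then retest the cooler settings with dilute template. Run the twenty replicates wherever detection is most sensitive and blanks stay negative. Treat 46–48 °C as a provisional expectation, since primer sets may differ.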